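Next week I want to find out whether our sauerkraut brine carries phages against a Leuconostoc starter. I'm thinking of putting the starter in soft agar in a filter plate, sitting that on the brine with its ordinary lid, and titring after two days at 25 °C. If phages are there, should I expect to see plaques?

I can't count on it with that lid. Lambda on E. coli, overnight at 37 °C, gives no phage from loosely lidded soft agar, although it does under adhesive PCR film. For my cooler Leuconostoc plates, that's a risk to test.

I'll put a known phage for the starter beneath a plate that is half filmed and half lidded. Both halves get bacteria-free wells, so I won't mistake diffusion for multiplication. Until that gives me grounds for a lid, my brine plates get film, and any lidded blank gets a sealed rerun.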